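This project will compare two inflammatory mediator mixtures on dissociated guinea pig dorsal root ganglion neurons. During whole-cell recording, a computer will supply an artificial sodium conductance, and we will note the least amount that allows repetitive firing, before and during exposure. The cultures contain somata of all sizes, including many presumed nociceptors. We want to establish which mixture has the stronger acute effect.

The primary analysis will use medium–large, transiently spiking neurons. Small cells start near their tipping point, leaving perhaps a quarter as much signal, and will be reported separately. Because the evidence is limited and sizes vary between species, a pilot will check a provisional 30 µm cutoff.

In each condition, we will restore −65 mV and raise the conductance, rechecking rheobase, until a two-second rheobasic step evokes more than three spikes. Mixtures will be compared on the before-minus-during difference in nS/pF, adjusted for baseline. Zero thresholds will be retained, which rules out log ratios.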